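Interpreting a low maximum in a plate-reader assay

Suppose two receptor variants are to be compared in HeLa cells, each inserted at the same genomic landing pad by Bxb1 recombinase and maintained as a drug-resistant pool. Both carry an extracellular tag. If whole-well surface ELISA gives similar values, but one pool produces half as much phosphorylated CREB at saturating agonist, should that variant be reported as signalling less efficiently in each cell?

Reporting weaker signalling now could blame the variant for a difference in how receptor is distributed. Equal well averages can come from moderate expression throughout or from a bright minority, whose responses may saturate.

Wide variation, including cells without detectable receptor, occurs with GPR18 in HEK293 pools made by Flp-In, another targeted integration system. Some other receptors are uniform with Flp-In, so the finding need not carry over to these HeLa pools. Check them before interpreting the difference.

Stain the tag on chilled live cells from both pools and from untransfected parental HeLa cells. Measure per-cell intensity by flow cytometry, taking the detection threshold from the parental sample. If everything is close to background, improve detection and repeat.

If both pools give tight, matching positive peaks, keep the bulk comparison. If either is broad or contains negatives, try co-staining receptor and phosphorylated CREB after stimulation, labelling the surface tag before fixing and permeabilising. Analyse negative cells separately, and judge the variants by comparing positive cells at matched receptor intensity.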